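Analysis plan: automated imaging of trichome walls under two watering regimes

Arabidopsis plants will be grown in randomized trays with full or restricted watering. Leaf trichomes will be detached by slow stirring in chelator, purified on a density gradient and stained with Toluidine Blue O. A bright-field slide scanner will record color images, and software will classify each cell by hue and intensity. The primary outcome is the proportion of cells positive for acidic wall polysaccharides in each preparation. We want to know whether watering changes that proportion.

Dye exposure. Samples will receive at least one hour of staining before they are scanned. Most stirred trichomes remain clear or faint after five minutes, even following gradient purification, and the software would call them negative although they contain pectin. Trichomes vortexed with glass beads mostly color within those five minutes. The probable reason, which has not been proven, is that wall damage speeds dye entry.

Slide preparation. Cells will be washed into phosphate-buffered saline. Using a cut tip, we will combine 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye. The resulting 0.01% is a conventional starting concentration. Incubation will take place in the dark, followed by a brief rinse if background interferes and mounting in buffer. Start times will be staggered so that the scanner queue does not give groups unequal exposure.

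Pilot. An hour is known to work from qualitative observation, but the minimum is not established. Aliquots from both watering regimes will therefore be stained for 5, 30, 60 and 120 minutes. We will select a duration at which the positive proportion has stopped increasing in both, and fix it for all samples. An earlier reading could turn a difference in fragility or permeability into an apparent effect on composition.

Controls. A vortexed aliquot will verify that the dye works. Its faster coloring will not be treated as evidence of more pectin. A separate aliquot of each preparation will receive Ruthenium Red, which colors stirred and vortexed cells evenly.

Scoring and interpretation. Pinkish purple cells will count as positive, with faint and clear cells reported separately. The outcome is positives divided by all scored cells. If a preparation turns red with Ruthenium Red but stays pale in Toluidine Blue O, we will adjust the staining conditions. Only weakness in both, after prolonged incubation, will raise suspicion of depletion and prompt chemical confirmation. Positive staining will not be taken to exclude partial loss.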